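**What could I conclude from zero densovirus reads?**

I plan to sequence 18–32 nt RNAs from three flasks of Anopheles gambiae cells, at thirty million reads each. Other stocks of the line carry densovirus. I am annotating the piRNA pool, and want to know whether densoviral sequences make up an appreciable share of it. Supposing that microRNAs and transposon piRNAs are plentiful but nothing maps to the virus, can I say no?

**Accepted answer**

An argument from a missing downstream product often fails, because the source can exist without the product being made. That happens with these cells: a stock can be persistently infected and contain essentially no densoviral small RNAs, so an empty profile cannot certify it clean.

The mistake arises only when you reason back from product to source, though, and your question stops at the product. An uninfected stock and an infected one that makes no viral piRNAs give the same true answer about the composition of the pool.

So yes, you can. The transposon reads would show that the libraries capture piRNAs. Report "no densoviral small RNAs detected", give the depth, and carry on with your annotation.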